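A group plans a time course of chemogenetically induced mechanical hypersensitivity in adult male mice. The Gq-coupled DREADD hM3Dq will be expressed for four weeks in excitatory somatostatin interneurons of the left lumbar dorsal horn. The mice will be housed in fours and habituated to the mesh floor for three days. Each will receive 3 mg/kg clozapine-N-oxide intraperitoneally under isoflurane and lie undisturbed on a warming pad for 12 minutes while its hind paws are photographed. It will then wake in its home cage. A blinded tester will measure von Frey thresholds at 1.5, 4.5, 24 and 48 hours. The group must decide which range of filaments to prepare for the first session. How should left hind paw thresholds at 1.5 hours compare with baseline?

Excitatory somatostatin interneurons relay mechanical input into dorsal horn pain pathways, so activating them should lower left paw thresholds. Before choosing only fine filaments, I want to see whether anything here could reverse that.

Residual isoflurane could blunt withdrawal, but 90 minus 12 leaves about 78 minutes of recovery from a brief exposure, which should be ample. Could anesthesia prevent the effect from developing? It might suppress the first minutes of circuit activity, but clozapine-N-oxide acts for hours, and these neurons will still be driven after waking. Four weeks is adequate for expression. Conversion to clozapine could cause some sedation at 3 mg/kg, although that should affect both paws and is unlikely to outweigh strong unilateral excitation.

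What I cannot dismiss is what the mice do between waking and testing. Driving these neurons can produce spontaneous pain-like or itch-like behavior, and the photographs cover only the period when the animals cannot lick or bite. More than an hour of attention to the left paw could leave it wet, injured or guarded. That would probably lower thresholds further, but it could also make responses hard to score, or make later hypersensitivity reflect skin damage rather than the spinal manipulation. Blinding would not reveal this.

I expect left hind paw thresholds at 1.5 hours to be clearly below baseline, with little change on the right. I am fairly confident of the direction and much less sure of the size. I would prepare filaments from 0.008 to 2 g, which allows for a steep fall while still covering typical baselines.

As a precaution, I would film the first cohort after waking and inspect the paws before testing, so that any self-inflicted injury is recognized and cared for before its thresholds are interpreted.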